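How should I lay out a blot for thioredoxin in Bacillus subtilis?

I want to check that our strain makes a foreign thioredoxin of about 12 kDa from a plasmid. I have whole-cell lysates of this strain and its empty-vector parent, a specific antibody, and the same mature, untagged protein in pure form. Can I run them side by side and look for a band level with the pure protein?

Best answer: Add one more lane to your first gel. Mix pure thioredoxin into parent lysate before adding sample buffer, matching the test lane's cell equivalents and approximate band intensity. Lysate can slow a small protein, so a correct product may sit above the pure standard. Accept a band that aligns with this spiked lane and is absent from unspiked parent lysate. The evidence for slowing comes from one protein in one gel system, so compare your pure and spiked lanes to see whether thioredoxin shifts too.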